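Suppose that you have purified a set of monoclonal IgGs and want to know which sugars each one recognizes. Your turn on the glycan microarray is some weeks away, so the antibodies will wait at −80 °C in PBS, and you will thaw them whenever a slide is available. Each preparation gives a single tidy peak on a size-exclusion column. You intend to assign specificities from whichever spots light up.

Before those tubes go into the freezer, add trehalose to 0.2 M or bovine serum albumin to 1%. Freezing in plain buffer can give IgG new binding that looks convincingly selective, even while its size-exclusion trace stays normal. The stabilizer limits that damage, but you cannot count on it to repair anything afterward. Then judge quality on the array itself. Compare fresh and deliberately freeze–thawed control antibody to learn which spots attract damaged IgG. Dinitrophenylated albumin is one example. Distrust any antibody that binds only those spots.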